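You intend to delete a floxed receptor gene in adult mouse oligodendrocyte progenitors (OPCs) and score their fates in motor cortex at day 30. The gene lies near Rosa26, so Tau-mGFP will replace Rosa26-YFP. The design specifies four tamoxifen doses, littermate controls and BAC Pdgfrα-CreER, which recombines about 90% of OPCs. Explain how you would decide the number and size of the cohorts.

Any power calculation here assumes that substituting the reporter leaves the labeled population unchanged. That is unsafe, because the pattern arises from two components, and evidence for one pairing does not certify another.

This driver, the Kang line, can yield GFP throughout the CNS with Tau-mGFP at both 7 and 30 days, even after a single dose. The evidence is narrow, and neuronal recombination remains a conjecture. Nevertheless, no number of replicates would make up for cells that cannot be scored.

I would budget for a pilot and two cohorts. The pilot would test Tau-mGFP with the weaker Rivers Pdgfrα-CreERT2 at both times, with vehicle and Cre-negative controls. If cells are resolvable, that cross supplies the tracing cohort, in which PDGFRα staining separates labeled OPCs from their progeny. Rivers recombines only about 45–50% of OPCs at other loci, and GFP does not prove deletion. I would therefore measure deletion separately and allow for a population effect roughly half as large, requiring about four times as many mice at equal variance. The second cohort, sized for the fuller effect, would confirm the phenotype using Kang without Tau-mGFP. It would drink EdU (0.2 mg/mL) from day 7 for about 24 days, before EdU-positive, CC1-positive cells are counted.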